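A screening rule that describes most true cases becomes biased when imposed on all of them. In maize, requiring a fertility-restoring mutation in every fertile descendant can exclude the responsible gene. Crosses select strongly for new restoring mutations, so occasional fertile plants lack the original one.

In larval zebrafish, requiring cells of the heart's outer layer to lack a muscle reporter removes genuine ventricular cells, which show an unexplained weak signal. The biology differs, but each rule mistakes a legitimate exception for disproof.

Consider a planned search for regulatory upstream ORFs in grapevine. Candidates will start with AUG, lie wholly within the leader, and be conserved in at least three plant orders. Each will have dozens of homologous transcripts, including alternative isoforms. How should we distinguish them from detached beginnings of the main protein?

Any demand for perfect consistency here would sacrifice the true cases that vary. Transcripts with the two ORFs fused resemble the exceptional maize plants, and rejecting their families would remove a whole class, as the cell sorter does. Unlike new mutations, however, fusions need not be rare, so allowing one or two is insufficient. Genuine regulators can reach about 25% fusion, spread over distant lineages.

The allowance must therefore come from known positives. Divide fused hits by all fused and separate hits, using a minimum of ten. Confirm that established regulators fall under 0.3, and set aside candidates at or above it. Those just below could be either regulators or fragments, so retain them for reporter tests.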